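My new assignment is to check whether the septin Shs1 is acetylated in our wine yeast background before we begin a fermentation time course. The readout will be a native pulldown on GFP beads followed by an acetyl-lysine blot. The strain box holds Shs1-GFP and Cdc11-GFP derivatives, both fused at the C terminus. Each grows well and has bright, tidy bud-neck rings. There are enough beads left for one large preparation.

I will spend the beads on Cdc11-GFP and read the untagged Shs1 that comes with it. Shs1-GFP is the tempting choice, but a C-terminal tag can suppress Shs1 acetylation despite healthy growth and normal rings, handing me a false negative. Even a small epitope may do this. I will keep the complex intact, separate Shs1 from Cdc3 on a 7.5% gel, and confirm the band by mass spectrometry. My measurement will be its acetyl signal divided by the amount of Shs1 recovered.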